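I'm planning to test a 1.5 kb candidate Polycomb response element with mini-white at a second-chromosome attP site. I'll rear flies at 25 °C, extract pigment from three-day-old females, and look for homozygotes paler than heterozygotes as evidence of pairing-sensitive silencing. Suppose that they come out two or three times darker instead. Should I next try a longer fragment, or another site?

**Best answer**

Both options accept a negative result that rests on an unmeasured reference, namely what you think would happen without the fragment. Set a reference too low, and a real reduction from it shrinks or disappears.

Microscopists can lose protein interactions this way. They detect binding by a shortened fluorescence lifetime, but a mutant's tag can inexplicably start with a longer one, so against the wild-type reference, real shortening reads as nothing.

Your reference is the unsilenced rise from one copy to two. Paler homozygotes would be good qualitative evidence, but darker ones could still be well below that rise. You might end up rebuilding a construct that already works.

Try the empty reporter at your present site first. Mini-white by itself doubles at some sites and climbs roughly tenfold at others, and why is unresolved. Collect heterozygotes and homozygotes of both lines at the same age and sex, with 30 to 50 heads per extraction. Then divide your line's heterozygote/homozygote ratio by the empty line's. A threefold rise against a ninefold control would score 3, which indicates silencing if the uncertainty clearly excludes 1. If the score is near 1, move to another site, and put the empty reporter there too.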